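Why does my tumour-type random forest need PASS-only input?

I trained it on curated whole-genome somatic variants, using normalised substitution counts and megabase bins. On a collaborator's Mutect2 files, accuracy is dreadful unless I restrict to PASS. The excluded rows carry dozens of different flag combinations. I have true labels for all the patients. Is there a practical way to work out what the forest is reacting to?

Dozens of flags can hide one culprit, so group the rows by mutation context. A single systematic false substitution can be responsible for about four-fifths of a drop like yours, probably because it shifts your counts and bins similarly in everyone. That size isn't well established, especially outside whole genomes, and broad contamination such as germline leakage may behave differently. Here is how to measure yours.

Keep the forest unchanged and hold back some patients. Plot 96-channel spectra for excluded, PASS and training variants within each tumour type. Find the biggest excesses common to unrelated cancers, and check whether they sit in single-base runs.

Now remove only the flagged rows matching one candidate, **leaving all other bad rows in**. Divide the accuracy you regain by the amount that PASS filtering regains on the same patients. Repeat for each candidate, and try them cumulatively if none stands out. Verify the best on the held-back patients against an equally large removal of other failed classes.

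For actual predictions, stay with PASS, because the remaining errors still cost something.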